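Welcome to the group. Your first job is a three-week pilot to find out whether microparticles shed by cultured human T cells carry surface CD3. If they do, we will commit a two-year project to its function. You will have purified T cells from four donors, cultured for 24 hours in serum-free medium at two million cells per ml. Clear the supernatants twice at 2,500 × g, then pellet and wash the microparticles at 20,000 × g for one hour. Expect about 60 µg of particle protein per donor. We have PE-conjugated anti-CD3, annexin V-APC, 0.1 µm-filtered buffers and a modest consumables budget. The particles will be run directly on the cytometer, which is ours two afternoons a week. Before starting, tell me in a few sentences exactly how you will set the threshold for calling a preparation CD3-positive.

Our natural choice is a gate above an isotype control, so let's see how much room that leaves for error. Assuming 50,000 CD3 molecules on 200 µm² of cell surface, a 300 nm particle carries about 70 and a 500 nm particle about 200. That is near the detection limit of many cytometers. Shedding could enrich CD3, but we should prepare for a small shift.

An isotype would then need to differ from our anti-CD3 by only tens of nonspecifically bound molecules per particle to mislead us. Nothing rules that out, since conjugates differ in stickiness and aggregation, and annexin-positive material includes sticky debris from dying cells. Four donors would simply repeat the same reagent artefact. We therefore need the same antibody on particles that lack CD3, and a flask of B cells costs little against two years.

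Serum particles are excluded by our medium, and the two clearing spins should remove cells. Material is ample, since an assumed 2 µg per tube gives thirty tubes per donor. Filtering buffers, however, does not remove aggregates added with the antibody, or prevent several particles from being counted as one brighter event.

So we will set the PE threshold at the 99th percentile of annexin-positive particles from a CD3-negative B cell line, prepared identically, stained with the same anti-CD3 at matched particle input and run the same afternoon. We will call a preparation positive if at least 5% of its annexin-positive events exceed that gate, a working margin fixed in advance. We will acquire at a dilution where further dilution lowers counts without changing brightness, and require at least 90% of the positive events to vanish in detergent. We can be fairly confident in a positive by this rule, while a negative will mean only that CD3 is below our detection limit.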